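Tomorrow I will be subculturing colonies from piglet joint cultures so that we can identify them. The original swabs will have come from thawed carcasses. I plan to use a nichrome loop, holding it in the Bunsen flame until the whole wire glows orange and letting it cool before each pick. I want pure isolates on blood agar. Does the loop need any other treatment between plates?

No, your routine is right. Flaming falls short when it is a brief pass over a thawed piglet's skin before joint swabbing. About two thirds of those cultures come out mixed, which is why the skin gets 70% alcohol before its 2–4 seconds of flame. Your loop, however, is bare metal heated until it glows, and that sterilises it. Alcohol would add nothing. Heat the full length of the wire, let it cool without touching anything, pick one well-separated colony and streak it. Carry on with the flame alone between plates.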